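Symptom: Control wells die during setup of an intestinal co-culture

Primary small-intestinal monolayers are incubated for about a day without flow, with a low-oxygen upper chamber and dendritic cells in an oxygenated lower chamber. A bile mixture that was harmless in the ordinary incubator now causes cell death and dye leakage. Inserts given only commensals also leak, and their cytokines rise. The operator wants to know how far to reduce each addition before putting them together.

Likely cause: Hypoxia can make bile damaging, and commensals without bile can overgrow. These injuries need not add up. Together, bile and bacteria can leave the epithelium healthy, so reduce neither until you have tested the combination.

Remedy:

1. Run 0, 2, 4 and 8 mM conjugated bile salts, at 4:1 with phosphatidylcholine, both sterile and with the intended inoculum. Keep the dendritic cells and final oxygen conditions. Sterile 0 and 4 mM wells in air reveal oxygen's contribution.
2. Read live/dead staining and Lucifer Yellow permeability, because a dead sheet can look intact. Also measure basal cytokines, and count each strain by viability qPCR.
3. Pass inoculated doses that match sterile, bile-free hypoxic wells within margins set from replicate variation. Wells with only one addition explain damage but need not pass.
4. Take the passing dose closest to the fasted level, about 4 mM.

If combined wells fail, verify inoculation first, although around 12 mM you should expect damage regardless. The evidence is narrow and the mechanism unsettled, so repeat this for new donors, communities, flow or longer exposures.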